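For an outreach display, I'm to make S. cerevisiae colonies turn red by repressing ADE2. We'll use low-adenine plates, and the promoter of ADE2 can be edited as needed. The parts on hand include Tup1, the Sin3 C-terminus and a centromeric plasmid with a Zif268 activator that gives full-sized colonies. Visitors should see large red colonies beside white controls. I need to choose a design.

The convenient route borrows a DNA-binding part whose good record was earned in a different role. If such a part recognises only a few bases, it will also occupy lookalike sequences around the genome. A little extra transcription at those places may be harmless, whereas losing the output of one essential gene is not.

With Zif268's nine-base site, my corepressor would probably be delivered well beyond ADE2. I'd get specks or bare agar, and since ADE2 repression also makes cells depend on supplied adenine, I might waste weeks adjusting the medium.

The practical fact is that Zif268, though tolerated in an activator, can cripple growth when it carries either of my repression domains. Colonies may still be too small to pick after a week, and moderate expression from a centromeric plasmid doesn't prevent this. TetR carries the same domains without that defect.

I'll express TetR–Tup1 from the HAC1 promoter, with an SV40 nuclear localisation signal between the two parts, since Tup1 is the stronger silencer. Four tet operators will go into the ADE2 promoter. Insertions can themselves change expression, so I'll confirm that the edited strain is white without repressor, then use it as the display's control.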